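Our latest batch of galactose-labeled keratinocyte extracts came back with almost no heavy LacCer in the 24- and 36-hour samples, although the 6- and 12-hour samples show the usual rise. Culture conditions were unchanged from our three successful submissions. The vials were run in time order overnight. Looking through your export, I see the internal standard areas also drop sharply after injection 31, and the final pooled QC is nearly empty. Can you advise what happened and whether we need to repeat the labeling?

This looks like a failure during our LC-MS run, so please don't repeat the labeling yet. The internal standard doesn't depend on how your cells took up galactose, and the pooled QC is the same material at each injection, so losing both points to the measurement. Because the vials ran in time order, a fault after injection 31 would selectively hit your later time points.

The likeliest cause is a partly blocked spray needle or fouled source inlet. Next is an injection problem, such as a clogged autosampler needle or vials drying out overnight, followed by a leak or pump fault. We'll check the pressure traces, retention times and vial levels, then inject a fresh standard. If that is weak, direct infusion will separate the possibilities: poor signal implicates the source, while normal signal points to the injector or LC. If the fresh standard is fine, we'll reinject the QC to distinguish a transient fault from a vial problem.

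Once the response is restored, we'll test one 12-hour and one 36-hour sample. If their internal standards recover, we'll rerun the whole set in randomized order, with a pooled QC every six to eight injections. Please don't use the current values after injection 31, even as ratios, because the heavy peaks may simply have fallen below detection.

In the meantime, keep any reserve extract or pellets at minus 80 and let us know what you have. Dried vials can usually be recovered by redissolving in the original solvent with brief sonication, as LacCer is quite stable.

You would only need to repeat the labeling if no usable material remains, or if heavy LacCer is still missing when the internal standard and unlabeled LacCer both read normally. In that case, repeat the 24- and 36-hour points with a 12-hour sample to link the experiments.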